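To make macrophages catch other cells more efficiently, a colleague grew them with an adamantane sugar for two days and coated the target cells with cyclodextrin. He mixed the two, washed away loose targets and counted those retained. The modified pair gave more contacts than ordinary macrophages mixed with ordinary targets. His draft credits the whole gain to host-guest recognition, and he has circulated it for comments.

Split a single batch of labeled macrophages among plain targets, cyclodextrin targets, and cyclodextrin targets preblocked with amantadine. Recognition is capture of cyclodextrin targets minus capture of plain ones, and blocking should erase much of it. Separately, estimate activation as labeled minus unlabeled macrophage capture of plain targets.

The draft merges these quantities, yet adamantane changes macrophages before any cyclodextrin arrives. In RAW 264.7 cells, 48 hours with 400 µM Ac4ManNAda increases CD11b and pushes CD86 and F-actin about as high as lipopolysaccharide (LPS) does, though without inducing nitric oxide.

He should therefore measure those markers, as ratios to vehicle, after the full reagent, amantadine or adamantanecarboxylic acid (up to 800 µM), fivefold more ManNAc, dose-matched Ac4ManNAc, and LPS. Free tags should partly mimic labeling while ManNAc should not, which points to the cage. Acetylation and endotoxin have not been ruled out, so he needs both the Ac4ManNAc arm and an endotoxin test. These expectations rest on one cell line, and his own controls must show whether they carry over.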